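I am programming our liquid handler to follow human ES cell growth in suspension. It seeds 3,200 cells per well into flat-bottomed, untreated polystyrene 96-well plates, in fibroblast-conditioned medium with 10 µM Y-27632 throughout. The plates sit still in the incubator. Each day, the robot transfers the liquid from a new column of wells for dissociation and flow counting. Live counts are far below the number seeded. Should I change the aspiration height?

Inspect the well bottoms first, because your cells are probably growing there. At your density, about 10,000 cells/cm², conditioned medium and sustained Y-27632 allow attachment to untreated polystyrene. ROCK inhibition also loosens myosin II-dependent junctions, leaving mostly separate, self-renewing cells that sampling the liquid will miss at any height. The evidence is from one laboratory, so confirm by trypsinizing a few emptied wells and counting what comes off. If you need floating embryoid bodies, change to unconditioned medium, drop the inhibitor and seed much more densely.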